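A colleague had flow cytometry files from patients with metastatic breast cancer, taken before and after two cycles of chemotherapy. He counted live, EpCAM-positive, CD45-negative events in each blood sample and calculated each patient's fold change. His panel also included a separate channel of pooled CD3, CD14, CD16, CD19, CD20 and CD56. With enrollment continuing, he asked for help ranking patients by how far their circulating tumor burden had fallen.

Recount before ranking. Some tumor cells carry CD45, possibly from leukocyte vesicles, so his gate may hide a different share in each sample and distort the fold changes. He should exclude leukocytes with the pooled lineage channel and count the remaining EpCAM-positive cells, reporting CD45-positive and CD45-negative subsets against healthy blood background. Tumor cells can also carry CD3, CD14 or CD16, so lineage-positive, EpCAM-positive events should be listed as unresolved. From future draws, he should sort these, image them and ideally profile their copy number before including or dismissing them.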